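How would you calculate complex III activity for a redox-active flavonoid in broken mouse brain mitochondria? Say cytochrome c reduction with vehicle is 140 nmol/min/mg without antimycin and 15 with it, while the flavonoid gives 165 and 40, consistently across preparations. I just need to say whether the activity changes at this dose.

Subtract each antimycin rate from its own total, as usual. Vehicle gives 140 − 15 = 125, and the flavonoid gives 165 − 40 = 125.

Trouble arises when the background climbs and the difference shrinks, as appears to happen with 50 μM resveratrol in disrupted mouse brain mitochondria. Claiming inhibition then takes independent evidence. Your two rates both rise by 25, and an equal addition cancels whatever produces it.

Show both rates beside their difference in the same units, and report that antimycin-sensitive activity is unchanged at this dose, at 125 nmol/min/mg.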